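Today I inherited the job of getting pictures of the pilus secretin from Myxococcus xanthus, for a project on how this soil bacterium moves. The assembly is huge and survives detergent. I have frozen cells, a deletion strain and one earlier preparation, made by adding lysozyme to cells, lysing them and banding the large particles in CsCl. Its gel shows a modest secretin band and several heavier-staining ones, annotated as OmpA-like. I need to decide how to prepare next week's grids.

Why would small proteins sediment with something so large? These ones share a wall-binding domain, so I suspect that they are strung together on peptidoglycan that the enzyme could not reach in intact cells. Another gradient would probably carry them along again. I need to cut the tether once it is exposed.

So detergent comes first. I'll extract in 1% dodecyl maltoside on ice, clear the lysate, and pellet at around 140,000 × g for 40 minutes. Only then will lysozyme go in, at 0.5 mg/mL, with the pellet resuspended in Tris pH 7.5, 500 mM NaCl, detergent, protease inhibitors and 5 mM EDTA. I'll allow 15 minutes at 37 °C and pellet again, expecting the untethered proteins to stay in the liquid while the secretin goes on to CsCl.

I can't assume that this transfers, since it has only qualitative support from one species. I'll divide my cells between the two orders, identify the main bands by mass spectrometry, and check that the deletion strain lacks the rings.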